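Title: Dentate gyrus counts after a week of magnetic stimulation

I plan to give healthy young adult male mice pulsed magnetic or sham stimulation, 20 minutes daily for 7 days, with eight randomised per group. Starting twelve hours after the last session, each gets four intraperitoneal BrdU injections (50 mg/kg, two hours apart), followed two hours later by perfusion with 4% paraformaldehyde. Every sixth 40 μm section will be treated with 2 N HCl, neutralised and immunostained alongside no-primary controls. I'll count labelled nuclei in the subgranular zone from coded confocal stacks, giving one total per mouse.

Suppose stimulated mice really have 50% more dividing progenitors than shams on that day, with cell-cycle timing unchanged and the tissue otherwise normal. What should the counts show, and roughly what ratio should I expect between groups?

Let's ask what BrdU counting relies on. It was established in actively dividing cells and tissues, where the label reaches the cells and nearly all DNA synthesis is replication. Our tissue is mostly postmitotic and sits behind the blood–brain barrier, so we should check both assumptions.

Could we be labelling cells that aren't dividing? Repair and abortive cell-cycle entry in dying neurons can both incorporate BrdU. To pull a ratio of 1.5 down to 1.25, though, such cells would have to be as numerous as the truly dividing cells labelled in shams. Repair replaces tiny stretches of DNA compared with copying a genome, and abortive entry mainly accompanies injury. In otherwise normal tissue at this dose, both should be negligible.

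What about access? BrdU does enter the brain, and although 50 mg/kg may not label every S-phase cell detectably, four injections give good coverage. Any missed fraction should be similar in both groups and cancel. Over the eight hours from first injection to perfusion, a few labelled cells will divide, but unchanged cycle timing makes that a shared multiplier too, and there is little time for migration or death.

We should therefore see more labelled subgranular nuclei in stimulated mice, at about 1.5 times the sham count. For illustration, 300 nuclei across a sham's sampled sections would become about 450, or 1,800 versus 2,700 after multiplying by six. Individual mice may overlap and the observed ratio will scatter around 1.5, but the difference can be read as more proliferating progenitors on that day.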